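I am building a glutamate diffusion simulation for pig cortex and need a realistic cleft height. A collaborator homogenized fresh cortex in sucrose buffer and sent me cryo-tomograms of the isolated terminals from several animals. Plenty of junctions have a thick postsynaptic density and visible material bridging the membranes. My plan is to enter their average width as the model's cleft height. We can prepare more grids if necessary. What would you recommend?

Let the state of the postsynaptic membrane decide which junctions supply your parameter. Where only an open patch survives, the cleft can be about 30% wider than in an intact synapse, despite visible bridges and a thick density. Where the membrane encloses a sealed compartment, spacing tends to stay close to native. At a fixed cleft radius, a height 30% too large adds 30% to the volume and lowers the concentration from a given amount of glutamate by nearly a quarter.

First, scroll through each reconstruction and mark the postsynaptic side as sealed, open or uncertain. Do this before seeing any widths, and leave uncertain cases out of the model input.

Second, make sure each animal contributes both classes. If either is scarce, ask for fresh homogenate spun at 800 g for 10 minutes, with grids made from the supernatant. Both forms remain there and experience the same handling.

Third, measure between the facing membrane surfaces, since that is the space glutamate occupies. Using bilayer centers would add about 4–5 nm.

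Fourth, keep separate distributions. As a loose guide, expect around 40 nm for open structures and the low 30s for sealed or intact ones, trusting the order more than the numbers. Your proposed average would equal the sealed mean plus the open fraction times the difference between classes, so it would partly reflect damage.

Fifth, work out that difference within each preparation and check its consistency. The expectation rests on limited rat evidence, and pig cortex or another buffer may behave differently.

Finally, compare sealed terminals with intact pig synapses, ideally in vitrified tissue. If they match, use the sealed distribution. If both isolated classes are off, look into buffer composition, tissue source and measurement settings. Until you have that reference, treat the sealed value as provisional and run the simulation over a range of heights.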